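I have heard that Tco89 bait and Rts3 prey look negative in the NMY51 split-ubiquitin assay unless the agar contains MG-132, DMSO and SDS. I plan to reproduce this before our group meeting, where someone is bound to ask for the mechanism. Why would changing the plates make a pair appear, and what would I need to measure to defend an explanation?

A quick look at ordinary plates would have me call this pair noninteracting, although it does signal on the mixture. The probable explanation is loss of the prey. When nitrogen-starved cells receive amino acids, TORC1-dependent proteasomal destruction removes Rts3 within minutes, and the mixture markedly slows that loss. On plates, though, it could instead be stabilizing the bait or the released transcription factor.

I will use the complete recipe, since the gain belongs to the combination: 75 µM MG-132, 0.5% DMSO and 0.003% SDS in selective and growth-control SD agar, scored after three days at 30°C. The pair and control preys will also go on plain and DMSO/SDS-only plates, and I will immunoblot both fusions.

Pair-specific growth confined to the full mixture, with more Rts3, would support degradation as the cause. Growth without extra Rts3 would suggest another drug effect. Growth with DMSO and SDS alone would implicate those additives, and a growing negative control would mean background. I will run the blots with the plates and present them together.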